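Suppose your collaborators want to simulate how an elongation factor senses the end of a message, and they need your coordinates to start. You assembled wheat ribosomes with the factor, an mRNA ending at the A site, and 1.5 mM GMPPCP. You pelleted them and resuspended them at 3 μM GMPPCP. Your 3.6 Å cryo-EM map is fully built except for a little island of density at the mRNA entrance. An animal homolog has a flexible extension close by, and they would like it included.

A map can show anything the particles met during preparation, including reagents you believe you washed away. If that island is leftover nucleotide and you build protein into it, your collaborators will simulate a contact that never existed.

So begin by listing every reagent at its highest concentration. GMPPCP goes down as 1.5 mM. What remains afterward is roughly C = C_buffer + f × C_assembly, with f the fraction of final volume carried over. If f were 0.02, your 3 μM would really be 33 μM. And please don't dismiss it using C/(C + Kd). That requires equilibrium and an affinity you haven't measured.

Next, ask what your design emptied. Your message never reaches the entrance, so the stacking surfaces and basic residues there are available.

Now measure the island against a nucleotide elsewhere in the map. A triphosphate is about half a kilodalton. Seventy residues come to about eight kilodaltons and should show secondary structure. If the density is that large, or joins a chain, test protein or RNA first.

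If it is isolated and nucleotide-sized, here is the step that matters most: fit GMPPCP first, even though the factor already holds one. You want a flat, stacked base, with phosphates near basic residues or magnesium. Then try the other additives and ions, refining against one half-map and checking against the other.

Before borrowing that extension, check that it is itself conserved, because similar cores can carry very different appendages. Compare related maps at matched resolution, too. A stray ligand should appear where the reagent was supplied and the site was vacant. The evidence for this behavior is tentative and its frequency unknown, so omit or substitute the analog for a direct test.

If the fit survives, report density consistent with GMPPCP, probably from assembly at 1.5 mM. If it stays ambiguous, leave it unmodeled. Neither outcome gives your collaborators a sensing contact to simulate.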